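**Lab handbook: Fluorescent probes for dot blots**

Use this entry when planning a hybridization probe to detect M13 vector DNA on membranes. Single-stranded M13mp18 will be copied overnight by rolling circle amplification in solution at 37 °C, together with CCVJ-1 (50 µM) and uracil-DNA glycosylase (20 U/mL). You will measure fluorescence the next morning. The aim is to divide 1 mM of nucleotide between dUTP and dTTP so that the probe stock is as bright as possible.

1. Keep dUTP under 2% of the pool, for example 10 µM with 990 µM dTTP. Such fractions give the brighter stock in a long incubation.
2. Do not choose the mix from an early reading. Richer mixes outshine this one for approximately 100 minutes, but the order reverses later.
3. Incubate a dUTP-free tube alongside, because it shows the background that real labeling must exceed.
4. Read both tubes in the morning, since the final brightness is what matters. If the probe clearly exceeds background, take it forward to hybridization.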